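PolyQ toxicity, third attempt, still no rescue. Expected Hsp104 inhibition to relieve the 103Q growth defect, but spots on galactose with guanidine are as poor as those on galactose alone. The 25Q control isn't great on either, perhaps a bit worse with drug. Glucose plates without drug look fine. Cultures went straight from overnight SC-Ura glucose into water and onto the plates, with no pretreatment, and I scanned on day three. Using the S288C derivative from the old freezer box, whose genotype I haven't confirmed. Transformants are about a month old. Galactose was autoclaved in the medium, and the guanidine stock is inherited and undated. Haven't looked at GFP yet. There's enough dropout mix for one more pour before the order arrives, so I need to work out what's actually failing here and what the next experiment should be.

My best bet is poor growth on galactose, since 25Q struggles too. Many S288C derivatives are gal2, autoclaving galactose in medium can degrade it, and coming straight from glucose adds a long lag. Old transformants could also be petite.

Separately, I haven't given rescue a fair chance. Guanidine relieves 103Q toxicity mainly by curing [PIN+], which takes generations of growth before induction. If this strain is already [pin-], there may be little toxicity to rescue.

Before using the dropout mix, I'll check the genotype and growth on YP glycerol and YP galactose beside a known Gal+ strain. Failure on glycerol suggests petites, while poor growth only on galactose means changing to a verified Gal+ [PIN+] host, such as a W303 isolate. Meanwhile, I'll passage the host three times on YPD with and without 3 mM fresh guanidine, then transform both with 25Q and 103Q. I'll do those passages at 30°C, since at room temperature this dose can inhibit the growth that curing needs.

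The last pour must cover transformation plates and spotting plates with 2% glucose or 2% filter-sterilised galactose, leaving some liquid medium. I'll pregrow three transformants each in 2% raffinose, spot fivefold dilutions and scan on days three to five.

GFP after six hours in galactose is the quickest check, and I can try the current transformants now. No signal suggests failed induction or a bad construct, diffuse 103Q suggests [pin-], and foci mean curing is worth pursuing.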